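Picture a large circle of bacterial DNA stuck in the well of a pulsed-field gel. Open it with a nuclease and it moves, sometimes straight onto the band of a similarly sized linear plasmid. You see one band, and you write down one plasmid where there are two.

Now picture a blot of gasdermin D, a protein that punches holes in membranes. Infected cells can make two fragments of almost equal size, only one matching the hole-forming piece. Measure them together and you exaggerate activation. Both times, an unexpected molecule has borrowed the identity of its neighbour.

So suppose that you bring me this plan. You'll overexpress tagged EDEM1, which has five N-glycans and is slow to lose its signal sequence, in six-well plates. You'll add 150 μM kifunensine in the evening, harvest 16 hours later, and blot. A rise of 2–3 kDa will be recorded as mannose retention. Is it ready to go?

Ask what else could occupy that spot, since the gel won't volunteer it. Mannose-rich EDEM1 is your linear plasmid, or your active fragment. The possible neighbour is EDEM1 still carrying 2–4 kDa of signal sequence. Ignore it and you risk calling peptide sugar.

And we know that after this long treatment, EDEM1 stays slower even when stripped of N-glycans. Mannose can't be the whole story, although delayed cleavage remains only a candidate. A longer run can separate the gasdermin fragments, but it won't tell you what your extra mass is made of. So add two adjacent lanes containing denatured control and treated lysates, completely digested with PNGase F. Compare their gap with the undigested gap, and assign to glycans only what disappears.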